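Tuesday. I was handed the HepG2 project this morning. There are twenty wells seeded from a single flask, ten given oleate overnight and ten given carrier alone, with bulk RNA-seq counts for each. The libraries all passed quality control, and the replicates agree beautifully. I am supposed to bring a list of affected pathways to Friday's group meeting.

That agreement makes me wary of shuffling labels in gene-set enrichment analysis (GSEA). With little variation between wells, signal-to-noise climbs with count, and a few abundant responders can make an unremarkable set significant.

I'll get edgeR dispersions first, and 0.01 or less would worry me. Then I'll normalize and boxplot the scores by mean count, 1,000 genes per box. If they keep fanning out past a few tens of reads, I'll use preranked GSEA on every expressed gene, unweighted, permuting gene sets. That ignores gene correlation, so I'll check Friday's headline pathways with camera.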